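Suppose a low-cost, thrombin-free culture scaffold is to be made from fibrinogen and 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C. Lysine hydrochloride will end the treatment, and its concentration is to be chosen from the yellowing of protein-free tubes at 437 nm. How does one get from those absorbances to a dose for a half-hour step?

Baseline-corrected absorbance tracks colored product. Assuming the high doses' common 24-hour value marks full conversion, progress equals A(t)/A(24 h, high doses). Only early values of this ratio reveal speed.

Each millimole of lysine hydrochloride also delivers a millimole of chloride, and the added salt slows coloring. Progress therefore need not rise with dose. In these tubes it peaks near 50 mM, with 200 mM below 20 mM.

Even at 50 mM, the half-hour ratio is only about three-quarters, so the scaffold cannot be presumed cell-safe. Choose 50 mM and treat the quench as partial.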